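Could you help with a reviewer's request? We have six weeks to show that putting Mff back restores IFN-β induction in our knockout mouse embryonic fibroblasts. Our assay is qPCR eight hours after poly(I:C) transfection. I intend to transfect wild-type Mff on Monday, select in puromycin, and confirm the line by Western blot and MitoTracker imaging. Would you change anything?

Yes, skip selection. Stable wild-type Mff can become overphosphorylated at serine 146, its inhibitory AMPK site, and pass both your checks without restoring IFN-β. Lipofect about 1.25 µg per well of a six-well plate and stimulate roughly 24 hours later, including empty-vector and unstimulated controls. Validate by comparing phosphorylated over total Mff with the parental value, then confirm that IFN-β exceeds the vector-only knockout. The evidence is narrow, so that blot matters. If the reviewer insists on a stable line, use non-phosphorylatable S146A, noting that it largely escapes AMPK regulation.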